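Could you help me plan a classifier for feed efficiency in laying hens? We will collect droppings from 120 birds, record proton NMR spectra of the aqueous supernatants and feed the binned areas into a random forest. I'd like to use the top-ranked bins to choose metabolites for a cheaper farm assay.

Start with sample preparation. Unfiltered chicken fecal water contributes a variable, broad signal to bin areas, so your forest could rank that background highly and send you after the wrong metabolites.

Wash the glycerol out of 3 kDa filters, then pass every supernatant through (350 μL, 14,000 × g, 30 minutes, 4 °C). Little or no background will remain. Reserve computational subtraction for when you cannot filter everything, and validate it with filtered aliquots. Membrane losses are possible, so test spike recovery before setting concentration cutoffs. Train the model on filtrate spectra.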